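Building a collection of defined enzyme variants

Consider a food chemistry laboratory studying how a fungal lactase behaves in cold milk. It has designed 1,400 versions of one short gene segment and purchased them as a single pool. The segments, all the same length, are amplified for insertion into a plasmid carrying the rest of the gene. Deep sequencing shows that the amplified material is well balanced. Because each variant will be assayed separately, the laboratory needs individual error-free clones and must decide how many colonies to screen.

The screening effort should be calculated from the composition of the plated transformants. It is tempting to use the amplicon frequencies already in hand, but these give only a best case. Cloning can make a balanced pool very uneven, so that a forecast of nearly complete recovery overshoots by about ten to more than forty percentage points. Unequal insertion, too few transformants and clonal overgrowth are all possible causes, and screening out difficult sequences is insufficient protection. The evidence is limited and some libraries clone evenly, so no fixed correction applies. Allow for recovering half the variants until the following measurements are available.

Begin by estimating the number of independent transformants, which should greatly exceed the intended pick. Keep liquid outgrowth brief, as cell division only duplicates existing clones.

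The essential measurement comes next. Set aside some plates for picking, and scrape representative others that together carry many more colonies than will be picked. Sequence their plasmids with as little amplification as possible. Downsample this dataset and the amplicon dataset to the same size. Skew appears as weak correlation between them, missing variants and a rise in the Gini coefficient, a measure of inequality.

Then sequence a few dozen separate clones. Although too few to establish coverage, they provide estimates of u, the proportion of picks giving a pure, readable clone, and q, the proportion of those that are sequence-perfect. For D designs and N picks,

Expected fraction recovered = (1/D) × Σ [1 − (1 − u·p·q)^N],

where p is each variant's frequency in the scraped sample. Here D is 1,400, and undetected variants contribute zero.

Select N from this curve. A plateau below the target calls for independent recloning or resynthesis of the missing variants in a smaller pool. When p is close to zero, even several times as many picks accomplish little.

During screening, work in batches and graph distinct perfect variants against colonies examined. Update the prediction if progress lags, and finish when a new variant costs more to find than to remake.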